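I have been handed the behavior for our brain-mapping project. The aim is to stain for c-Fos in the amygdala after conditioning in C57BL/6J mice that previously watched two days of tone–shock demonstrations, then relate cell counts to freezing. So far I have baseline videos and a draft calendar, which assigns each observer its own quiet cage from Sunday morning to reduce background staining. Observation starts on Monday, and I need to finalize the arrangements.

Sunday's move is what I need to change. A day alone might make the demonstrators more interesting, but isolation from that point weakens later fear acquisition in these observers. I would be mapping a diminished response. I will leave them with their established cagemates, including Monday night, and separate them only for sessions and the roughly 15-minute wait before conditioning. Identically housed controls can define background staining. The housing evidence is slight, so if we ever need single cages, I will first pilot both arrangements, each with and without observation.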